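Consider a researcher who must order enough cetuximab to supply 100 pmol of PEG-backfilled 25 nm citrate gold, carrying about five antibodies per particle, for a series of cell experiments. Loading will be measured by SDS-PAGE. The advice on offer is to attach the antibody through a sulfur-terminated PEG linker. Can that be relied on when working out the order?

Yes. The linker retains about half the antibody supplied, whereas unmodified cetuximab can be undetectable once the gold has been backfilled with excess PEG-thiol and washed. Five antibodies per particle therefore calls for an input of ten. For 100 pmol of particles, that is 1 nmol of IgG, or about 150 µg.

The antibody is first reacted overnight with a 2.5-fold molar amount of 5 kDa OPSS-PEG-SVA in HEPES-buffered saline at pH 8.6. It then spends two hours with bare gold, followed by a night with a large excess of 5 kDa methoxy-PEG-thiol, all at 4 °C. Centrifugal washing completes the preparation. Raising the antibody input risks aggregation.

Laboratories do not all obtain the same results, so measure the final loading and compare binding with antibody-free gold on an EGFR dot blot. Plain adsorption is an acceptable substitute only when it passes that test after the last wash. For this project, order the linker and 150 µg of cetuximab, plus enough for gel standards and test aliquots.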